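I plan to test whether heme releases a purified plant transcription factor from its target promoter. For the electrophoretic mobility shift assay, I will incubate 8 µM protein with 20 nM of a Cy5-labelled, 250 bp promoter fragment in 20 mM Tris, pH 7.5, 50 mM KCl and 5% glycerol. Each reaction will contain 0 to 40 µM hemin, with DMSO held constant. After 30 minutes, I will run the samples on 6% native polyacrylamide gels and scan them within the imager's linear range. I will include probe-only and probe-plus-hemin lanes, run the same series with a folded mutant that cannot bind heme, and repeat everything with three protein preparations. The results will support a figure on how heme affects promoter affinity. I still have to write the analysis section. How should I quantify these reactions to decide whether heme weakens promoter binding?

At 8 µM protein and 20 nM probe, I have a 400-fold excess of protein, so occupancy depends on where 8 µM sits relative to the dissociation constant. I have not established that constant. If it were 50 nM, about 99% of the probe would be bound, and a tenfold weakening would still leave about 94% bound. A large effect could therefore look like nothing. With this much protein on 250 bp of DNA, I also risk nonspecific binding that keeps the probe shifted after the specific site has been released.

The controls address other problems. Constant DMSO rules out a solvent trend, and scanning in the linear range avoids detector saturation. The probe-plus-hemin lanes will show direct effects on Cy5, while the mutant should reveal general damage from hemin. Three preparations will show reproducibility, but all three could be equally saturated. None of these controls tells me whether probe missing from the free band is in a soluble complex at all. At micromolar protein and only 50 mM KCl, it could be precipitated, stuck in the well or left in the tube. A ligand that improved solubility would return that probe to the free band and look just like one that weakened binding. Since either action needs heme to bind, the mutant cannot distinguish them.

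My analysis will follow the discrete shifted band separately from free probe, smear and well signal. I will express each as a fraction of the matching protein-free lane and calculate how much is missing, extending the series to lower protein concentrations to escape saturation. Free probe gained at the expense of soluble complex will support release. Free probe gained from well or missing material, with the complex unchanged, will suggest that heme prevents aggregation.

Should insoluble material be substantial, I will centrifuge the reactions and measure binding in the supernatant, checking how much protein remains. Only a reproducibly higher dissociation constant there would then justify saying that heme weakens binding.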